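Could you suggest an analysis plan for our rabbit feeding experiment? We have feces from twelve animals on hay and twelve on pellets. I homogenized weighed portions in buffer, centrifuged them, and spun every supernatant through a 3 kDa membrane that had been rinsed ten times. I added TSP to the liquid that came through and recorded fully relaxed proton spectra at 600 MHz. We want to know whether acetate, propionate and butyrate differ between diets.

Ordinary integration against TSP is appropriate here. Fecal integrals become inflated when a broad background, probably from residual macromolecules, lies under the peaks at 1–5 ppm. That can happen in Bligh–Dyer extracts or in fecal water that has only been centrifuged. Your samples all passed through a 3 kDa membrane, which removes that material, so you need no extra background subtraction.

1. Process every spectrum identically. Phase it, set TSP to 0 ppm, and apply your routine baseline correction.
2. Make the usual quality checks on line shape and water suppression, and rerun any poorly shimmed sample.
3. Locate the acetate singlet near 1.92 ppm, the propionate triplet near 1.06 ppm, and the butyrate triplet near 0.90 ppm. Each represents three protons.
4. Integrate these signals and TSP with consistent limits. Fit the peaks where neighbors overlap, as valerate can with butyrate.
5. Calculate each tube concentration as TSP concentration × (metabolite area/TSP area) × (9/3), since TSP contributes nine protons. Your spectra are fully relaxed, so no saturation factor is needed.
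6. Multiply by any dilution made when preparing the tube, then by the extraction volume, and divide by the fecal mass. State whether this is wet or dry mass, because diet can change water content.
7. Compare diets with one value per rabbit for each acid. Welch's t test is suitable, with log transformation if the values are strongly skewed. Report confidence intervals and adjust for the three comparisons.

Keep the same preparation for any samples you add later. If absolute amounts matter, check recovery by spiking a few homogenates, since a fouled membrane can retain metabolites. You can then read differences between the diets as differences in extractable fecal acids.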